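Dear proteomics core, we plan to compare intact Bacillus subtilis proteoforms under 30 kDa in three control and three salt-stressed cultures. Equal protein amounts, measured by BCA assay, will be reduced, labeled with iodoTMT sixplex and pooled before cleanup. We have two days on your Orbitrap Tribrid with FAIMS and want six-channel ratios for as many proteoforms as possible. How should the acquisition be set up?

Thanks for the details. Uneven losses during cleanup worry most users, but pooling beforehand means that all six samples share them.

What catches my eye is that you need two kinds of information from breaking the same molecule. If the two products form at different energies, conditions chosen for one starve the other, and the successful readout makes the whole run seem healthy. Here, backbone fragments name the proteoform, while reporter ions measure it. An ordinary sequencing method would hand you a long list of names, mostly without a usable salt response.

Intact iodoTMT-labeled proteoforms need far more energy to release reporters than to give good sequence fragments. Stepped HCD at 30/40/50% may return all six channels for only a quarter of cysteine-containing identifications, even though those ratios look accurate. We will therefore acquire two MS2 scans per precursor, starting with CID at 25% normalized energy for identification and HCD at 80% for reporters. Expect roughly 30% fewer identifications but twice as many quantified. Even so, only about 60% of cysteine-containing identifications will be complete, so please reserve the first injection for measuring that fraction in your pool.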